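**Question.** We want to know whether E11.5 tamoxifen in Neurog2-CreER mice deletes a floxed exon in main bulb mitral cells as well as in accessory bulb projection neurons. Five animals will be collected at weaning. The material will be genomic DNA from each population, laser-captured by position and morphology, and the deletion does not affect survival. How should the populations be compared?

**Model answer.** Asking which cells a driver reaches is risky when the evidence depends on something further that those cells must do, since failure then resembles exclusion. A root can be rich in a lipid, for example, while its fluorescent sensor never moves to the membrane. In the bulb, tagged mitral cells barely show with TRE-tdTomato-sypGFP, making early induction appear accessory-specific.

That error needs a reporter standing between recombination and detection. Here the cells are chosen anatomically and their DNA is the material, so neither selection nor measurement requires any expression. A deleted exon is equally measurable in either population.

Use ordinary quantitative or digital PCR for the deleted and intact alleles. Calculate deleted copies as a fraction of the total, and compare the two populations within each mouse.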